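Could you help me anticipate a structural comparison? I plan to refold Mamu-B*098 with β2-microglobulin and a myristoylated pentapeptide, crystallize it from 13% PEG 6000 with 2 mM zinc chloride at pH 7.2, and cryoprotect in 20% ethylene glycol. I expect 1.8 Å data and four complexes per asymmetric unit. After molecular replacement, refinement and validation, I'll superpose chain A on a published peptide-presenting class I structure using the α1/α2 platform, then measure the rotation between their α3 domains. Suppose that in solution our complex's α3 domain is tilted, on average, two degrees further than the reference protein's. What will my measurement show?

The measurement compares two molecules held in different crystal lattices, whereas the two degrees describes an average in solution. The α3 domain joins the platform through a short hinge and, although supported by β2-microglobulin, can swing at little energetic cost. Two degrees moves a point 30 Å from the hinge by about 1 Å. Data at 1.8 Å can resolve that for a whole domain, so the question is what else moves it as far.

Packing is the main concern. Each of the four copies has different neighbours, and α3 orientations in class I crystals commonly vary by several degrees, sometimes approaching ten, even for the same protein. Chain A is an arbitrary label, and the reference carries its own packing bias. These effects would need to be well below two degrees for the comparison to work, and they are probably as large or larger.

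The crystallization and freezing steps add to this. Zinc at 2 mM and pH 7.2 binds surface histidines and carboxylates, which α3 and β2-microglobulin both offer, and can bridge neighbouring molecules to hold a particular tilt. PEG favours whichever conformation packs well, while ethylene glycol and cooling can shrink the lattice and nudge domains further. These last changes are probably smaller, but they may be shared by all four copies, so averaging will not remove them.

The measurement will most likely show a rotation of a few degrees whose size and direction mainly reflect the two lattices, and choosing another chain may change it by as much as the effect sought. Even a result of two degrees would not establish the solution difference. Measure all four copies, inspect their contacts and zinc sites, and compare their spread with several crystal forms of the reference. The defensible conclusion will probably be that α3 lies within the usual class I range. Establishing so small a solution difference would need a method such as NMR residual dipolar couplings on both proteins, and would be demanding even then.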